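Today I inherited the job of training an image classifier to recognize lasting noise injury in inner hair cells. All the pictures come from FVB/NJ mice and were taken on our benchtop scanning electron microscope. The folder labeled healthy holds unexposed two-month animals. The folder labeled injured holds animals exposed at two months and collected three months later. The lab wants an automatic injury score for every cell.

With these folders, I could easily build an age detector. Unexposed FVB/NJ cuticular plates can grow and sprout a small knob by about four months, mimicking swelling. Only one colony supports that observation, so I will look for it in our unexposed five-month mice and use them as the healthy class, matching cochlear position and angle. Ambiguous bulges stay out of training until transmission electron microscopy of radial sections shows whether such plates are solid and uniform, as normal ones are, or broken or displaced. My classifier cannot see that interior.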